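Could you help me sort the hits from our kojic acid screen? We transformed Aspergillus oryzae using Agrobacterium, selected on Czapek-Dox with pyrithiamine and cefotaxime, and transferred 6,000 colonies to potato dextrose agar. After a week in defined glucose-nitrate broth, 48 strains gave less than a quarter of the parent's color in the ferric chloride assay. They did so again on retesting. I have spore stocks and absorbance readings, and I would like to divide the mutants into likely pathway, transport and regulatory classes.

Add a nutritional class, and settle its membership first. Recovery on Czapek-Dox does not establish that a strain can grow there alone. Your selection plates also held bacteria and untransformed hyphae, which may have fed deficient transformants until potato dextrose agar took over. That explanation remains unproven, but you can test the strains directly.

A starving culture reproducibly makes little kojic acid, so your screen collects such mutants. Their share of hits is f × p / h, or their frequency in the collection times their chance of scoring, divided by the hit rate. Your hit rate is 0.8%. If one transformant in a thousand were deficient and always scored, that would explain six of your 48.

1. Take every hit through single-spore isolation on rich agar and verify that it is free of bacteria. Wash the spores, since carried-over nutrients can conceal a requirement.
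2. Inoculate equal spore numbers onto potato dextrose agar, drug-free Czapek-Dox and solidified screening medium. Include the parent, and use separate plates or wells. Record diameter and density after a week. This is the most informative comparison.
3. Repeat on minimal medium with sucrose, glycerol, ethanol or an organic acid as the only carbon source.
4. Label strains that thrive only on rich agar as candidate auxotrophs. Those that struggle everywhere probably have general defects, and those failing on certain carbon sources probably have utilization defects.
5. Give candidates pools of amino acids, vitamins or nucleobases, then the individual members of any pool that works. Substitute ammonium for nitrate to check assimilation. Do not infer a biosynthetic gene from poor growth, which peroxisome defects can also cause.
6. Weigh dried mycelium from screening broth, with and without the supplement, and see whether kojic acid returns along with growth.

Report the number in each class. Strains that reach normal biomass but still produce little are your best candidates for the three original categories. Confirm their genes by complementation or a fresh deletion.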